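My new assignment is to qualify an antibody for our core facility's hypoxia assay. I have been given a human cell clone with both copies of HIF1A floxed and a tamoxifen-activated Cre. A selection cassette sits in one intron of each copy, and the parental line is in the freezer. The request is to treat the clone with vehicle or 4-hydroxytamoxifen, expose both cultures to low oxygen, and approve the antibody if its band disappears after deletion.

This test makes the vehicle-treated clone my positive control, but I do not yet know that it can make HIF-1α. Inserted DNA can wreck a gene before any recombination. That is reportedly why the floxed mouse Atf4 allele MGI:4360510 is already null: its cassette disrupts the splice donor after exon 1. A similar fault here would give two blank lanes, and I might reject a good antibody.

So I need to thaw the parental cells. I will put replicate cultures of both lines in low oxygen without tamoxifen, lyse them quickly, and probe with an established antibody. Normoxic lysates would tell me little, since the protein is rapidly degraded. Pimonidazole labeling can confirm hypoxia independently. Meanwhile, I will sequence the insertion junctions and follow up any altered splice site by RT-PCR.

Retained expression is the hypoxic clone's signal divided by the hypoxic parent's, each corrected for background and loading. If it is near one, I can run the request as written. If it is intermediate, parental lysate belongs on every gel. If it is near zero, I need another clone for inducible deletion. A blank parental lane means I should fix the assay first.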